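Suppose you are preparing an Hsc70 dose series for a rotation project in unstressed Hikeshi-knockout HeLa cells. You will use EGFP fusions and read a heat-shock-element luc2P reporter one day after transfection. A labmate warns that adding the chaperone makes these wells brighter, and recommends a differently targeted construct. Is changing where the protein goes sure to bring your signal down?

Yes, provided you send it to the nucleus. Under these conditions, EGFP-Hsc70 with a nuclear localization signal lowers luminescence strongly and dose-dependently, while untargeted and export-tagged versions raise it. With Hikeshi gone, Hsc70 needs another way in to suppress the reporter.

The brightening is harder to assign, with protection of luciferase and extra HSF1-driven transcription both candidates. Since luciferase is an HSP70 client, check HSPA1A and DNAJB1 by qPCR too. Switch to the nuclear construct, and call the decrease repression when those transcripts follow it.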